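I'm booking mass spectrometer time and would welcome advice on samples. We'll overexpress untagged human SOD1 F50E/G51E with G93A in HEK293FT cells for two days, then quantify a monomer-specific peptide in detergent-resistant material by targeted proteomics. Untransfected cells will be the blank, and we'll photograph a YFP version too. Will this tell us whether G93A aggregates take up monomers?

You need more samples, because the peptide will be there even without G93A. By two days, overexpressed, untagged F50E/G51E is about as detergent-insoluble as the aggregating mutant A4V. Your photographs won't reveal this, as its fluorescent fusions appear soluble.

Add separate transfections of your exact monomer, wild type and A4V, keeping total DNA, harvest and extraction matched. Quantify both fractions in three repeats and compare pellet-to-supernatant ratios. If the monomer alone lies well above wild type, make an independent association experiment a condition of reporting uptake by G93A.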